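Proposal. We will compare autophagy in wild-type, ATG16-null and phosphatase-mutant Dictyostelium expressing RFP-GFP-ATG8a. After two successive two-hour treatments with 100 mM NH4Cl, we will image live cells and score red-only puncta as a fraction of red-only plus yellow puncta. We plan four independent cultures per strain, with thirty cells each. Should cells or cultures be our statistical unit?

Review. Replication cannot rescue an indirect score that needs a step the cells skip, since every group then looks inactive. This reporter can pose that problem on blots: after NH4Cl, its product can remain as joined RFP-GFP, about 54 kDa, so scoring free GFP hides defects.

That failure requires a readout that depends on the fluorophores coming apart. Yours is colour in living cells, where GFP is quenched in acidic compartments whether or not it is attached to RFP. The score is therefore suitable, and the ordinary analysis applies. Average the thirty cells within each culture, treat cultures as the unit, and compare strains using four values apiece.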